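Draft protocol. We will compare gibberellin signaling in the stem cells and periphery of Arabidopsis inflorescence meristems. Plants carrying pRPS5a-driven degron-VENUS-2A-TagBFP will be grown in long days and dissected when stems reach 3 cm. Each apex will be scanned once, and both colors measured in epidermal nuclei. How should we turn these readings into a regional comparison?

Comments. Cumulative bleaching is the obvious worry, but each apex gets only one scan.

More important is that one signal will be judged against another in different places. If their relationship shifts by itself, the shift passes for biology. Bat ecologists meet this when they score torpor against skin temperature before flight: in cool places that supposedly warm reference can be cold, hiding torpor.

Your reference is TagBFP. With this design, VENUS/TagBFP drops at the meristem center even without a degron, for unknown reasons, so you would overestimate stem-cell signaling. Map that baseline first.

1. Grow a degron-free line with the same promoter, fluorophores, linker and localization, and confirm meristem expression.
2. Image both lines identically, aligning apices by center and primordia.
3. Calculate each plant's center/periphery value of VENUS/TagBFP.
4. Divide the sensor mean by the control mean, and bootstrap plants from both lines. Claim higher central signaling only if the quotient is convincingly below one.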